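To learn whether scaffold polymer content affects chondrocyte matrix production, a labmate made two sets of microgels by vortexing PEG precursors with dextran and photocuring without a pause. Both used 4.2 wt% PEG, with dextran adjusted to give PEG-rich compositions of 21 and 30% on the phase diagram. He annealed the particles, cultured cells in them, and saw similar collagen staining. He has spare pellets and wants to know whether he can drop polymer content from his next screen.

He cannot yet, because he probably never varied it. Freshly vortexed phases seem to be partly homogenized when they gel, so pellet content tracks overall PEG, identical here, instead of the equilibrium compositions. Since that finding has limited support, he should compare his spare pellets by thermogravimetry after matched washing, swelling and packing.

He should then make two-phase batches at 2.4, 3.8 and 5.2% PEG, curing each immediately because lengthy standing raises content. A linear fit of measured content against overall PEG, with an intercept, will identify distinct scaffolds for repeating the culture.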